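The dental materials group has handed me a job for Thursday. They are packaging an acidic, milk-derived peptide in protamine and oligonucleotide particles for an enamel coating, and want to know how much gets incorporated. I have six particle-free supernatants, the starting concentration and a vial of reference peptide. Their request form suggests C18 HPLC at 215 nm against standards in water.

My concern is that those standards would lack protamine, while the samples contain unknown leftovers. Without it, an acidic peptide can hang back in the system and appear one injection late, even after a strong gradient. Weak standard peaks would make me overestimate free peptide and underreport incorporation.

I'll give every vial an extra 75 µg/mL protamine by mixing 190 µL of standard or supernatant with 10 µL of a 1.5 mg/mL stock. I need clear solutions and resolved peaks, or this won't be usable.

That level has only qualitative backing from one peptide on one setup. I'll therefore run my strongest standard both ways, with a protamine-only blank behind each, looking for essentially no peptide after the spiked version. I'll also see whether area stays flat up to the most protamine a vial could contain, and raise the spike if either check fails. One supernatant gets a known peptide addition to test recovery.

With the curve plotted against pre-spike concentrations, my answer in percent is 100 × (1 − free/applied).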